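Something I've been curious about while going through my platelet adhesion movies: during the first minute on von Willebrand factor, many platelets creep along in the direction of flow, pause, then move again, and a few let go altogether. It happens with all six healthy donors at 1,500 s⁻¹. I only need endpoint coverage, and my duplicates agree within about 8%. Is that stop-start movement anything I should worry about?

No, that's how healthy platelets behave on von Willebrand factor at 1,500 s⁻¹, and it's usually called translocation.

Platelets are first caught by GPIbα binding to the VWF A1 domain. Those bonds form and break quickly, so the flow nudges each platelet along between pauses. Firm arrest comes once integrin αIIbβ3 activates and grips the VWF, and a few platelets let go before that happens. You notice it most in the first minute, when the surface is sparsely covered and few have had time to activate.

With the same behaviour in six donors and duplicates within about 8%, I wouldn't change the assay. Keep the perfusion time and any rinse the same between runs, since loosely attached platelets can wash off before the endpoint image, and carry on measuring coverage.

Do keep the movies. If a treatment ever lowers coverage, they'll show whether fewer platelets were captured or whether they arrived normally and failed to stop.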